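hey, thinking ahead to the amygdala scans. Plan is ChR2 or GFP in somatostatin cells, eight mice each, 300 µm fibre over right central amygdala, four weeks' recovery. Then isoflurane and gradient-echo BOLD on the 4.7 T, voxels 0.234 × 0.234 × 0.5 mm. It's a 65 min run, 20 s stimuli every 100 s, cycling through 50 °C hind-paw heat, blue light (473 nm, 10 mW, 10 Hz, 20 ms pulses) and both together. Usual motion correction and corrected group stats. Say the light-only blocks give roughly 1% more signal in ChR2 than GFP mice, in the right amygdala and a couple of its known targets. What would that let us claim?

My first thought is whether the light could change the signal by warming tissue, since temperature affects both the MR signal and local blood flow. Pulses of 20 ms at 10 Hz give a 20% duty cycle, so 10 mW averages 2 mW during a block. I'd roughly estimate a few tenths of a degree of warming near the tip, which might leave a small local artefact. But the GFP mice get the same fibre and light, and the 1% is a difference between groups. Heating would have to be much greater in ChR2 mice and also appear in anatomical targets away from the tip, and I see no reason for either. The same comparison covers any visual response to stray blue light.

I also wonder about carryover from the paw heat, particularly if ChR2 stimulation changes that response. There are 80 s between stimuli, though, and the haemodynamic response should largely settle within a few tens of seconds. A residue is unlikely to produce a fresh 1% rise timed to the light.

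The remaining issue is what the sign means. Central amygdala somatostatin cells are GABAergic, and BOLD reflects the vascular response to synaptic and cellular activity. A positive signal downstream could accompany inhibitory input, disinhibition or recruitment through an intermediate region. That limits what I can say about firing in those targets, but the response is still caused by stimulating the ChR2 cells.

I'd therefore claim that optogenetically driving somatostatin cells in the right central amygdala is sufficient to increase BOLD locally and in those connected regions in isoflurane-anaesthetised mice, beyond any effect of light alone. Roughly 1% is a credible size for that. It wouldn't establish that the targets are excited or driven monosynaptically, and any claim about altered heat processing would need the combined versus heat-only comparison between groups.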